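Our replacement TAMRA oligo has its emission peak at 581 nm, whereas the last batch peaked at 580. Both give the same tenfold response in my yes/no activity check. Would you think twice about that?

No, I'd go ahead and use it. A 1 nm difference is within ordinary measurement variation for a broad peak like TAMRA's, and the same tenfold response shows that the new batch does what your check needs.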